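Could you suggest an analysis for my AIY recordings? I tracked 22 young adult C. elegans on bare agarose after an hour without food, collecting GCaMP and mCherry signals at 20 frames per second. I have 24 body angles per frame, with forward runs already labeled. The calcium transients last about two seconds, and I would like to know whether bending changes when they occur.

Most people would sum the absolute angles, but that combines undulation with turning, whose opposing changes can cancel. Testing bend direction or phase may not rescue the effect. Instead, fit principal components to your pooled wild-type postures. Rebuild every frame from the first two, which gives undulation, and subtract that from the original, which leaves turning. Sum the absolute angles within each part. Within your forward runs, average both amplitudes around AIY peaks, initially comparing two-second windows. Opposite shifts would indicate a change in the kind of bending, although both could be flat.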